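How much of an experiment's outcome belongs to the ingredient on the label?

Chemists who grow fluorescent gold clusters in albumin get a little more light from ordinary protein than from an equally pure, defatted grade. Bound fatty acids make the difference, probably by changing the environment around the gold.

With antimycin A, a respiration inhibitor, the discrepancy can be dramatic. Cultured heart-derived cells may stop multiplying with one lot and carry on with the next, for reasons still unidentified. In both fields, the source matters beyond the stated ingredient.

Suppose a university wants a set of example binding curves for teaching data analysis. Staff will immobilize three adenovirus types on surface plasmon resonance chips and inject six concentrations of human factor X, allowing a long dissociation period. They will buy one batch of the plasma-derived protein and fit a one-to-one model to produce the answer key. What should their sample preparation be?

An answer key built on one batch inherits that batch's unlisted properties, with nothing to distinguish them from the intended interaction. Like albumin's fatty acids, traces of the protease factor Xa can survive purification from blood. Like a peculiar antimycin lot, they could mislead consistently. Students might learn differences in affinity that aren't real, although the size, direction and mechanism of the distortion remain unsettled.

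Fortunately, this contaminant can be switched off directly. Xa reportedly troubles measurements on only some adenovirus types, so neither a common stock nor good curves from one type will vouch for the rest. Staff should incubate all the thawed factor X with 125 µM GGACK, an irreversible inhibitor, for 30 minutes on ice. They should then dialyze protein and vectors separately against the same cold buffer before recording any curves.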